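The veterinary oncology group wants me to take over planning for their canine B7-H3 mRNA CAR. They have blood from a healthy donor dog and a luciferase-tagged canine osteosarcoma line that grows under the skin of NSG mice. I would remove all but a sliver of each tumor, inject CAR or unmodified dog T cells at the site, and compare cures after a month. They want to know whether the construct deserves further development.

A sliver of tumor with T cells placed right on it makes me wonder how many controls will be cured. Unexpanded human T cells do that to most or all subcutaneous U87-derived remnants in NSG mice after near-total resection, without any CAR. If dog cells behave similarly, we could discard a good construct for failing to beat its control.

That behavior isn't established for canine cells against osteosarcoma. A coculture won't settle it, since the human mock cells barely kill in a dish. I need mice with comparable remnants, randomized to saline or mock cells and imaged for the full month, using our actual dog, preparation and dose. Frequent cures confined to the mock group would show that CAR-independent activity affects our endpoint.

For the efficacy experiment, I'll borrow the human-cell starting design: activate and expand both preparations for about five days, add mRNA the day before injection, and dose on days 0 and 5. Even expanded controls clear about half of U87 tumors, so I'll compare log bioluminescence with same-dog mock cells on days 2–8. Our CAR's timing may differ, so later scans stay in.

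I'll schedule the saline-versus-mock pilot first.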